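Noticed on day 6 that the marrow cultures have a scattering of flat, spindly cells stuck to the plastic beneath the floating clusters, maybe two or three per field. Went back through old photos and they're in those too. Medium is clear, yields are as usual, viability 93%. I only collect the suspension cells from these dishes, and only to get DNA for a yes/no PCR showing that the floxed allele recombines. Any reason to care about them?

No, carry on as you are. They're almost certainly marrow stromal cells or macrophages, both normal in these cultures, and your old photos, usual yields and good viability all fit with that. The few that might come off with the suspension cells won't change a yes/no recombination PCR. They would only matter if you later wanted to show complete deletion, when stray cells lacking Cre activity could contribute a faint floxed band.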